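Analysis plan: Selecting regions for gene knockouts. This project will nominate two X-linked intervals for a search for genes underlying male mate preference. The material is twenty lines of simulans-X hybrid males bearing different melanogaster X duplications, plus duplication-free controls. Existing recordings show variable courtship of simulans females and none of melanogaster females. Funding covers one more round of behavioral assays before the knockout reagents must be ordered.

Nominations will await new assays, because rejection of melanogaster females can conceal a relevant interval. After confirming that F1 females receive intermediate courtship, we will allocate each line's males equally to F1 and simulans females. Intervals will be ranked by the F1 courting fraction minus the simulans fraction, and only positive differences passing Fisher's exact test with Holm correction will qualify. Other duplication lines will provide the benchmark, because carriers generally court far less than duplication-free controls. This design has little validation, so we will retest nominees before ordering reagents.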